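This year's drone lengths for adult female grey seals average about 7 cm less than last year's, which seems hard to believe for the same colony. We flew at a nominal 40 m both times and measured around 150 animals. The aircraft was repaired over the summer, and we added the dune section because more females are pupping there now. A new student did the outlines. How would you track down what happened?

I'd suspect the dunes first. Drone altitude is usually relative to takeoff, so ground elevation changes the scale. Your 7 cm is about 4%, or only 1.5 m at that height. The direction matters, though: seals on higher ground read longer, so short readings would mean a higher launch point or seals lying below it. Slope could also contribute: a seal tilted lengthwise by 16 degrees reads about 4% short, yet can look flat in one overhead photo.

1. Split this year's data by area and compare launch sites in the logs. If the original beach matches last year, the cause is dune elevation, slope or the dune animals themselves, which could be younger and smaller. Use an elevation model to check whether seals on slopes read shorter, and if so, keep only those lying straight on level ground.
2. Have the student outline about 30 of last year's seals blind. A similar shortfall points to landmarks, often tail tip versus hind flippers. Agree on a rule and remeasure.
3. Measure a fixed object near beach level in both years' images. If it has shrunk by 4% with the same launch point, check whether the repair changed the camera, lens or altimeter, and compare image dimensions and focal length settings.

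For a scale error, recalculate using actual height above each seal from an elevation model, or rescale from known objects nearby. If scale, slope and outlines all check out, including in the dunes, compare years on the original area and report the dunes separately. Next season, lay a 2 m reference in each section.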